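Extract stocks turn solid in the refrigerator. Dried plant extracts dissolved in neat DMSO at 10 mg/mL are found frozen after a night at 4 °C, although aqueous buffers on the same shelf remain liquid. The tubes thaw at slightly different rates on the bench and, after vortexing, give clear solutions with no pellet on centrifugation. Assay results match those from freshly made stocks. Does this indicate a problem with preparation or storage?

No, nothing is wrong. Neat DMSO freezes at about 18.5 °C, so it is normally solid in a refrigerator while aqueous buffers stay liquid. Small differences in thawing reflect fill volume, extract composition and absorbed water. Clear solutions, no pellet and matching assay results show that your stocks are fine.

Carry on thawing them completely and vortexing before use, since a partly thawed stock is uneven in concentration. Let the tubes reach room temperature before opening, because DMSO readily takes up moisture. For storage over months, keep small, tightly capped aliquots at -20 °C in the dark.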